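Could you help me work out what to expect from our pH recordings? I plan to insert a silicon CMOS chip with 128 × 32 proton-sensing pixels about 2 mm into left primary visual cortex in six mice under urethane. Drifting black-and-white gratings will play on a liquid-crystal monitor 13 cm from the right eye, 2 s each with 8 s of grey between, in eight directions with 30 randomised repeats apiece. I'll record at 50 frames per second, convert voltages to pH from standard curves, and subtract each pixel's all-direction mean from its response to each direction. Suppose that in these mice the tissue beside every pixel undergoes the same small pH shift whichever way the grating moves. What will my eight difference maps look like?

Subtracting the all-direction mean is familiar from optical imaging of cat and monkey cortex, where columns of similarly tuned neurons leave patches once the shared response is removed. Mouse V1 has largely intermingled preferences, and your supposition removes any local tuning anyway. The subtraction also relies on everything other than tuning being equal across directions, so the question is whether a silicon chip breaks that condition.

The main candidate is light, since CMOS pixels can turn stray monitor light into an apparent pH shift. To survive subtraction, however, that signal must differ between directions. Your gratings should have the same mean luminance, and light reaching the chip comes from much of the screen and is further scattered by tissue. A small ripple at the drift frequency could remain, but averaging over whole cycles should remove most of it. Light is therefore more likely to contaminate the shared response than to create direction maps. Shielding the chip and playing the sequence with the eye covered would check this.

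Sensor drift and incomplete recovery during the 8 s of grey could also leave residuals, but randomisation spreads them across directions, so they should add noise without a consistent preference. Differences in pixel gain merely rescale that noise, because each pixel is compared with itself.

You should expect eight essentially flat maps centred on zero, with the common pH shift removed. For independent trials, the residual standard deviation will be roughly 0.17 times the single-trial value, which is the square root of 7/8 divided by the square root of 30. Shared noise may form blotches or stripes that look different in each map, and the eight maps must sum to zero, but those patterns should not reproduce between odd and even trials. To see the pH shift itself, compare the all-direction mean with the grey baseline.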